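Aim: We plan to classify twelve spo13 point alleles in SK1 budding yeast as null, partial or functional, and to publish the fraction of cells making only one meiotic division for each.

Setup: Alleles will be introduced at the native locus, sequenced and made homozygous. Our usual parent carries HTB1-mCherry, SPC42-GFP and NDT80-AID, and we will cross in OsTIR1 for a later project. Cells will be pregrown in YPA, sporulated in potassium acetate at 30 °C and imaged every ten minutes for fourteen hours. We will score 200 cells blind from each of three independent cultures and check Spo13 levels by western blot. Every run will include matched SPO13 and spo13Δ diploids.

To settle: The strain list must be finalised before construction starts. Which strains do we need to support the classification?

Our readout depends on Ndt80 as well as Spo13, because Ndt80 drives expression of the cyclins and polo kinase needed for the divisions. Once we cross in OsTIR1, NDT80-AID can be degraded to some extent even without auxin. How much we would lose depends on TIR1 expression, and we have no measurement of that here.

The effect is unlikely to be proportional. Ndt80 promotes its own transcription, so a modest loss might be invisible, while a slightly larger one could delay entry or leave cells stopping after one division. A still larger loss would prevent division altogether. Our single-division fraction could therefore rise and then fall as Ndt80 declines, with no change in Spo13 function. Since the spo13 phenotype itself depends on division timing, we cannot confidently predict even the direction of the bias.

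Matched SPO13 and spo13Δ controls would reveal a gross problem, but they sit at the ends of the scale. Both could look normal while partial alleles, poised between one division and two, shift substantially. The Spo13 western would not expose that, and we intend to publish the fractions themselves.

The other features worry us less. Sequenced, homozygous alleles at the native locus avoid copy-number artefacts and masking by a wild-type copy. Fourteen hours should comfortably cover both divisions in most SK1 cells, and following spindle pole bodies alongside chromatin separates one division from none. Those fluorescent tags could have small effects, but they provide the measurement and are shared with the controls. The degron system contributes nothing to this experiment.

Postponing the OsTIR1 cross removes leaky degradation, which leaves the question of whether the tag is harmless by itself. NDT80-AID is an altered allele of a gene that controls the very thing we are counting, and a tag can lower a protein's level or activity with no receptor present. Normal divisions in our usual parent would not reassure us, because cells with intact Spo13 may tolerate a loss that changes the outcome in mutants. For the same reason, the effect need not cancel when every strain carries the tag. We would risk publishing the phenotypes of spo13 ndt80 double mutants as those of spo13 alleles, perhaps scoring a null as partial because some cells regain a second division.

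The list should therefore be fourteen diploids with untagged NDT80 and no OsTIR1, namely the twelve homozygous alleles, SPO13 and spo13Δ, all keeping the two fluorescent markers. We will replace the tagged locus once in the parental haploids and confirm it by sequencing before introducing any alleles.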